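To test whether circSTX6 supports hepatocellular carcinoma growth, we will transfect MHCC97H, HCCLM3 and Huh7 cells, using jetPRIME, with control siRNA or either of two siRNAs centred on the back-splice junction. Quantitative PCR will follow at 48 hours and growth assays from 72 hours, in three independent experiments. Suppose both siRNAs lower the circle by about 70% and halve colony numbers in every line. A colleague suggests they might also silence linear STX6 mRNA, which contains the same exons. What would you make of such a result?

The circle shares its exons with linear STX6, but the back-splice junction joins two sequences that are not adjacent in the mRNA. An siRNA centred there pairs along its whole length with the circle and over only about ten consecutive bases with the linear transcript. Efficient Argonaute 2 cleavage needs pairing through the seed and across the centre of the guide, so a half match is a poor substrate.

For the colleague's explanation to hold, both siRNAs would have to suppress STX6 through these partial matches strongly enough to halve colony formation in three lines. Seed-mediated repression is usually modest, particularly at sites in coding sequence, making that unlikely. Linear-specific primers on the same 48-hour cDNA would document the selectivity at little cost.

Two junction siRNAs giving about 70% depletion and the same growth defect across three lines and independent experiments form a consistent result. I would take it as good evidence that circSTX6 supports the clonogenic growth of these hepatocellular carcinoma cells in culture.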